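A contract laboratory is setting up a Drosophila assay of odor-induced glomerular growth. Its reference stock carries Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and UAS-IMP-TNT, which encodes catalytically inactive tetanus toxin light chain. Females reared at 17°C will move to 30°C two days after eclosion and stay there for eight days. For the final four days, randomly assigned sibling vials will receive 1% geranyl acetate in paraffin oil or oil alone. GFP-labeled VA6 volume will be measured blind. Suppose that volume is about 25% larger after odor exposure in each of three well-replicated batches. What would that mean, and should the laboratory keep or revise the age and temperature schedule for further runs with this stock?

A 25% gain in volume is about 8% in diameter, small but measurable by confocal microscopy. With random assignment, blind measurement and three replicated batches, I have little reason to blame chance or the scorer. Geranyl acetate strongly activates Or82a neurons, which project to VA6, so the stimulus and readout match.

My main question is timing. Exposure runs from day six to day ten, whereas odor-induced glomerular plasticity is often strongest in the first few days of adulthood. Two days at 17°C amount to perhaps one at 25°C, but four more at 30°C make these mature flies. That could have explained a negative result. It cannot erase a reproducible positive one, and an early window need not apply equally to every glomerulus.

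Could the label be fooling me? GAL80ts repression lifts within roughly a day at 30°C, leaving about three more for GFP to accumulate before exposure and seven before imaging. Both groups share that history, so induction kinetics are an unlikely source of the difference. Heat and paraffin oil are shared too. The measurement describes the territory occupied by labeled sensory terminals, without telling me whether synapse number changed.

The toxin is catalytically inactive, so transmission should be intact, and growth says nothing about whether vesicle release is required. That suits a reference stock. Moving exposure earlier would shorten induction and alter conditions that already deliver the effect the assay needs.

I would read this, with good confidence, as real odor-induced enlargement of VA6 in females exposed from six to ten days old, with sensory transmission intact. The laboratory should keep its age and temperature schedule for further runs with this stock.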